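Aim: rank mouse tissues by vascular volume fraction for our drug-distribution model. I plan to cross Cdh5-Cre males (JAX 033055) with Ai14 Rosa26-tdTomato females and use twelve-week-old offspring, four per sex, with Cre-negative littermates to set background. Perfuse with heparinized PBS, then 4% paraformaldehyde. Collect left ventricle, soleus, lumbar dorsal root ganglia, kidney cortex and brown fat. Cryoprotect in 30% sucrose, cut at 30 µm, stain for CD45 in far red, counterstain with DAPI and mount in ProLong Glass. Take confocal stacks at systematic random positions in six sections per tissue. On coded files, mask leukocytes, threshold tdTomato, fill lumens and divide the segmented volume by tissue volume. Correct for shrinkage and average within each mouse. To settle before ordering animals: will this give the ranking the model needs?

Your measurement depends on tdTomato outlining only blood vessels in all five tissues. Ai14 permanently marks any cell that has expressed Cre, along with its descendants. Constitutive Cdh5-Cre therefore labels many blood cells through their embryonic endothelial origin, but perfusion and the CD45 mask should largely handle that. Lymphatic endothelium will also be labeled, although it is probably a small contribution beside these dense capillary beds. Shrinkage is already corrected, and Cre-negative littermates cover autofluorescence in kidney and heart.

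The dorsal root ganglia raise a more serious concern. They alone among your tissues are packed with neuronal cell bodies, so has Cre ever been active in that lineage? Adult Cdh5 expression cannot tell you. It has been found only by experiment with JAX 033055 that nearly all dorsal root and nodose ganglion neurons recombine, probably through brief embryonic promoter activity. These CD45-negative cells would pass your mask and count as vessel, possibly lifting the ganglia to first place.

The effect depends on cell type and driver. Sympathetic stellate neurons and cardiac myocytes are spared, although sensory axons within organs may fluoresce. Tie2-Cre spares dorsal root ganglion neurons, and Cdh5-CreERT2 induced in adults should too, while independently made constitutive lines may differ. The evidence is thin, but you have the affected strain, a sensitive reporter and a sensory ganglion, so expect labeled neurons.

I would not rank these tissues by tdTomato. Stain all six sections from each of the five tissues for CD31 in the free green channel, and segment and fill only CD31-positive tubes to obtain the vascular fraction.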